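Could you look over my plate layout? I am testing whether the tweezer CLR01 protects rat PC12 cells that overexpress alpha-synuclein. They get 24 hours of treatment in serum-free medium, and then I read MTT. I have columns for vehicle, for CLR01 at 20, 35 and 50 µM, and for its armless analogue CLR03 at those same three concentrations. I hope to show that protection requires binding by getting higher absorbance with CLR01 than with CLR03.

That gap could appear without any protection, because CLR03 may itself injure cells. In serum-starved human fibroblasts it can lower viability within a day above 16.7 µM, while CLR01 is tolerated at 50 µM. The evidence is slim and may not transfer, so first titrate both on PC12 cells without overexpression, under your conditions. Give each a ceiling where MTT and nuclear counts still reach 90% of vehicle. Pair equal doses within both ceilings, adding lower ones as needed. Beyond CLR03's ceiling, measure rescue against vehicle and describe its dependence on binding as untested.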